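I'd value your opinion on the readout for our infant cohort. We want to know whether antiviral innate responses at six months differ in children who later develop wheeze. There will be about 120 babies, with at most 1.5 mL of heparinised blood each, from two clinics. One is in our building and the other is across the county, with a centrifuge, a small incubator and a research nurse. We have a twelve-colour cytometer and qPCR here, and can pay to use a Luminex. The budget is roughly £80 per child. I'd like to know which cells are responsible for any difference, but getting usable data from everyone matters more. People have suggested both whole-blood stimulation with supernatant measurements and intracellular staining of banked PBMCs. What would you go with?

I'd use whole-blood stimulation with supernatant measurements. Infant PBMC yields are unreliable at this volume, and freezing weakens pDC responses.

Give both clinics frozen stimulus plates from one batch, containing medium, R848 (about 5 µM final), poly(I:C) (25 µg/mL) and CpG-A (2 µM). Within two hours of collection, add 100 µL blood to 100 µL medium in duplicate. Incubate for 24 hours, spin and freeze the supernatants, using HEPES if the incubator lacks CO2.

A small Luminex panel (IFN-α, CXCL10, TNF, IL-6 and IL-10) should fit your budget, but get a quote. Mix clinics across assay plates, and bank pellets in RNA stabiliser for qPCR.

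To explore which cells matter, preserve 200 µL for pDC and monocyte counts, and add intracellular staining of fresh blood at your own clinic. For that staining, add brefeldin A about two hours after R848, since a late block can miss the early IFN-α burst. Rehearse with adult blood at both sites first.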